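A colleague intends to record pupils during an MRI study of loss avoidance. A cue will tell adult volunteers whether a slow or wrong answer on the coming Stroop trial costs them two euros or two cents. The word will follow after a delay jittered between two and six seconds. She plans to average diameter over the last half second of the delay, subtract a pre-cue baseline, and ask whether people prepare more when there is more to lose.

The planned score should stay, but it should not decide the question alone. When adults work for rewards in a Stroop task with a fixed delay near two seconds, larger stakes make the pupil dilate faster around the target, while pre-target size against a pre-cue baseline shows no effect. Whether slope keeps that advantage with losses and jittered delays is an open question, which she can examine in her own recordings.

First, she should equate the brightness of the cues on the scanner display and use each ink colour equally often at both stakes. Otherwise, a response to light could pass for a response to threatened loss.

Second, she should align the cleaned traces to word onset and average them for each volunteer and stake, using the same distribution of delays for both stakes.

Third, she should fit pupil = a + b × time to each average from −700 to +300 ms, then compare b between stakes with a paired test. This is the most important addition, and it needs no extra scanning.

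Fourth, she should repeat the fit with the window stopping at 0 ms. A difference that survives precedes the word, and the full window can stay. If it depends on the later samples, she must verify that the targets match before describing it as preparation. Should their brightness differ, stopping near +200 ms is worth trying first to limit the light reflex, although it may not help.

Finally, she can measure size in the first 50 ms after onset against the preceding 500 ms. That also reveals the reward effect in the fixed-delay task, so slope's success there could simply come from a closer reference and later samples.

My recommendation is to go ahead, with both pre-target size and slope specified in advance and both reported.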